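Six histidines on ubiquitin can be enough to make a kinesin look like a poor target for the enzyme that attaches ubiquitin to it. Another target is modified normally, and untagged ubiquitin works on both. Charge is possibly responsible. More generally, a control clears a tag only for the interaction that it tests.

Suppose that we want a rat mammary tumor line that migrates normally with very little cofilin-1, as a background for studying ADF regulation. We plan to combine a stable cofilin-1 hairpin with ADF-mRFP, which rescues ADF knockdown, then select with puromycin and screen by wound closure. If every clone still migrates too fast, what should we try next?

Every clone would share one modified protein, approved for a different duty. A modification can spare one activity while limiting another.

| Role | Ubiquitin assay | Cell line |
|---|---|---|
| Attachment | Histidines | mRFP |
| Reassuring control | Unaffected target | ADF self-rescue |
| Sensitive task | Modifying kinesin | Replacing cofilin-1 |
| False verdict | Poor substrate | ADF cannot substitute |

The mechanisms needn't match, and the fusion's is unresolved, but the cost could be abandoning a feasible line.

Tagged ADF can correct its own depletion yet fail to replace cofilin-1 where untagged ADF succeeds, so self-rescue doesn't make this failure conclusive. Rebuild with untagged, knockdown-resistant ADF and a separately produced fluorescent marker. Compare it with the fusion, resistant untagged cofilin-1, unrescued cells and controls, checking levels by immunoblot. Keep clones that migrate at control speed, and test any other property separately, since adhesion is likely to stay high.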